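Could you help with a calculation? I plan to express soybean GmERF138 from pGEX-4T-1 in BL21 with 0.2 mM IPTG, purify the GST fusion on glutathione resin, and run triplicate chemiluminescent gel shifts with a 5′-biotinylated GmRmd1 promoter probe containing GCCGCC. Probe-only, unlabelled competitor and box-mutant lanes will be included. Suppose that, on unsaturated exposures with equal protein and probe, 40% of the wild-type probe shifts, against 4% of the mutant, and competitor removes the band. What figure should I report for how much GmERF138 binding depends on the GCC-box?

Your mutant retains 4/40, or 10%, of the wild-type shift, so the main question is whether that difference belongs to GmERF138. You have no GST-only lane, and in principle the tag could contribute. However, GST has no appreciable sequence-specific DNA binding, and it would have to distinguish two probes differing only at the GCC-box, exactly the element that ERF domains recognise. Any nonspecific binding should affect both probes similarly, so it is limited to about the 4% mutant signal. A GST-only lane is a reasonable addition, but it is unlikely to change your answer.

GST also dimerises, which can alter apparent affinity. Both probes meet the same fusion, so your comparison holds, although I would not derive a native binding constant from it.

Report that mutating the GCC-box reduced the shifted fraction by 90%, from 40% to 4%, a tenfold drop, calculated as (40 − 4)/40. Calculate each fraction as bound divided by bound plus free probe within its lane, and describe the result as GST–GmERF138 binding in vitro at the protein concentration tested. Together with the competition, this supports binding that depends strongly on the GCC-box.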